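A fusion sensor that works in vitro can still fail to reach organelles, depending on its linker. With a flexible 45-residue Gly/Ser/Ala linker, a fluorescent sensor of NADPH/NADP+ balance works in vitro and expresses in the cytosol, yet fails to accumulate in human mitochondria or plant chloroplasts when given a targeting peptide. In human cells it glows in the cytosol instead, so you would measure the wrong compartment. The chloroplast failure is bench experience. A 30-residue version reaches both organelles and responds essentially the same to NADPH in vitro, so use that version.

The likely reason is failed import, presumably related to linker length. This isn't a like-for-like comparison of length alone, because the linkers also differ in sequence. A particular sequence could cause cleavage or folding that blocks import, and poor expression or degradation could explain the failure in plants.

This holds for NTRC–roGFP2, using the human cytochrome c oxidase subunit 8 presequence in HeLa cells and the pea ferredoxin-NADP+ reductase transit peptide in leaves. Either linker is fine for cytosolic expression.

If you work with a different sensor or compartment, check by imaging two or three linker lengths with the same vector and targeting peptide. If targeting fails, try shortening the linker before changing its composition or the targeting peptide.

1. Join the targeting peptide, the reductase with both catalytic domains, the 30-residue Gly/Ser/Ala linker and the redox-sensitive fluorescent protein, in that order.

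2. Image against an organelle marker, such as a mitochondrial dye or chlorophyll fluorescence. Use protease protection if you need proof that the sensor is inside.

3. Build an inactive control with the same linker by changing the reductase's four active-site cysteines to serines. It still responds to dithiothreitol and peroxide, so those responses do not prove NADPH sensing.

4. Test the purified sensor and inactive control with 500 μM NADPH. Use the dimer, because the monomer does not respond.

5. Calibrate the 405/488 nm excitation ratio inside the organelle by full reduction with dithiothreitol and full oxidation with peroxide.

6. Include time-matched untreated cells. The mitochondrial signal can drift toward oxidation over a few hours in imaging buffer.

By default, build this sensor for organelles with the 30-residue linker and a standard targeting peptide, and confirm its location before interpreting its signal.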